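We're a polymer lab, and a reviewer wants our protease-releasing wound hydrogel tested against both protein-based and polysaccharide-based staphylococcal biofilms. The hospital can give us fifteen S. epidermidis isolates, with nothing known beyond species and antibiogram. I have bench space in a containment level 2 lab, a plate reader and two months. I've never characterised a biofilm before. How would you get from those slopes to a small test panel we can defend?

I would screen all fifteen for biofilm, type the good producers by which enzyme detaches them, and keep two of each type alongside reference strains.

1. In week one, streak each slope for purity and freeze stocks in 20% glycerol at −80 °C. Order dispersin B, which specifically cleaves the matrix polysaccharide PNAG, and proteinase K. Periodate is cheaper than dispersin B but less specific, and it can leave PNAG-dependent biofilms intact, making a mixed matrix look protein-based. That does not happen in every lab, but check any periodate-resistant isolate with dispersin B. Obtain RP62A (ATCC 35984) as your polysaccharide control and ATCC 12228 as a poor biofilm former.
2. In week two, dilute overnight cultures 1:100 in tryptic soy broth with 1% glucose. Grow 200 µl per well in tissue culture treated 96-well plates for 24 hours at 37 °C without shaking. Rinse gently with PBS, dry, stain with 0.1% crystal violet for 15 minutes, rinse, dissolve in 30% acetic acid and read at 570 nm. Keep isolates reading roughly 0.5 or more above sterile blanks.
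3. In weeks three and four, treat fresh, rinsed biofilms with dispersin B (40 µg/ml), proteinase K (100 µg/ml) or matching buffer for two hours at 37 °C, then wash and stain. Use four wells each on three separate days.
4. In week five, choose isolates using criteria set beforehand, such as over 70% removal by one enzyme and under 30% by the other. Ask the hospital for icaA PCR, since lacking this PNAG synthesis gene strengthens a protein assignment.
5. In weeks six to eight, compare loaded gel, blank gel, an equivalent dose of free protease and buffer in three independent runs. Measure biomass and viable counts, including the liquid, because proteases can release bacteria without killing them. Hold gels in inserts above 24-well biofilms, since they can bind dye and pull biofilm off.

Strong protein-dependent producers are the likeliest gap, so request a published strain such as S. epidermidis 5179-R1 now. If your isolates prove mixed (detached by both enzymes), label them accordingly and let the references provide the contrast.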